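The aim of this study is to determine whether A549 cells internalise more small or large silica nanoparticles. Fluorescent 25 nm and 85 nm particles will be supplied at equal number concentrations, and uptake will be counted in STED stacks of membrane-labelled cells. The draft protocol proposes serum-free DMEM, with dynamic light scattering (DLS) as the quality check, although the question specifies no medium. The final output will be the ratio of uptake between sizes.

**Exposure medium.** The draft will be amended to use DMEM with 10% fetal bovine serum. Without serum, both sizes cover A549 cells in micrometre-sized clumps, even if DLS shows a well-dispersed suspension. The clumps saturate the detector, weaker excitation hides single particles, and watershed segmentation finds no intensity dips at which to cut. Neither term of the ratio would be usable. Serum yields discrete spots, and its proteins are thought to do this by adsorbing to the particles and stabilising them.

**Dose.** Each size will be freshly dispersed at about 9 × 10¹⁰ particles/mL and applied for 5 hours. This corresponds to roughly 1.2 µg/mL for the small particles and 50 µg/mL for the large. We adopt it as a practical first choice and will avoid high concentrations, which clump even with serum.

**Acceptance check.** Before STED, cells will be exposed to each size with and without serum at that dose and duration. Each pair will be imaged at matching low-power confocal settings. A condition will qualify only if the cells show discrete, unsaturated spots, regardless of DLS. If either size clumps in serum, we will lower both doses equally in the hope of resolving it, then image again. Any change in cells, particles, surface chemistry, timing or microscope will trigger a new check.

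**Counting and reporting.** Spots inside the membrane boundary will be segmented and reported as objects per cell. Several small particles can occupy one spot, so the ratio will be described as a ratio of objects. It will apply to DMEM with 10% serum and will not be extended to serum-free uptake.

**Decision.** Clumped serum-free samples will be described qualitatively from confocal images. The size comparison will use the serum samples, once both sizes have qualified.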